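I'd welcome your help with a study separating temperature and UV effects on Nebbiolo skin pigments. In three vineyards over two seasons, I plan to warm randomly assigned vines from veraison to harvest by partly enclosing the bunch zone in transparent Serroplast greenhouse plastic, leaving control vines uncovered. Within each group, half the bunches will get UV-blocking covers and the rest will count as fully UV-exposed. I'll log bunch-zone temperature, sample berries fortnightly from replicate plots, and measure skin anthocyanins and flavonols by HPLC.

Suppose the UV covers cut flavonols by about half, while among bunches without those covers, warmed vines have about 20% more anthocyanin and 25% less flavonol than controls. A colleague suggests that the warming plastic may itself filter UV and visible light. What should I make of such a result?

Skin flavonols respond strongly to UV and comparatively weakly to modest warming, as the halving under UV covers would partly illustrate. Greenhouse films commonly contain UV-absorbing stabilizers, so visible transparency does not establish UV transmission. If warming had no effect on flavonols, a partial enclosure removing roughly half the effective UV could still produce the 25% fall, assuming a proportional response. That is quite plausible, and neither temperature logs nor replication would reveal it.

Visible shading is a smaller concern. Clear film loses roughly 10 to 20% of visible light, which would tend to lower anthocyanins. Their increase is therefore more plausibly due to warming, particularly if the controls ripen in cool conditions, although smaller berries could also raise concentrations.

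The colleague's objection holds: warmed bunches cannot be counted as fully UV-exposed. The covers support a UV effect on flavonols, but the 25% decrease may well reflect filtering and cannot be assigned to temperature. The anthocyanin gain should be reported as an enclosure effect. Before starting, measure UV-B, UV-A and visible light at the bunches under new and weathered film, and switch to UV-transmitting film if needed. Comparing warmed and control bunches that both carry UV covers gives the cleanest available temperature test.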